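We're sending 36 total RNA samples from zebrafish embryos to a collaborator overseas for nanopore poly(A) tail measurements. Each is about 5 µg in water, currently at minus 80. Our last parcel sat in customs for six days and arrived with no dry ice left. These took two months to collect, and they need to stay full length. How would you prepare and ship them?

I'd ship them as ethanol precipitates, which tolerate days without cooling far better than RNA in water. Send half of each sample and keep the rest at minus 80, provided 2.5 µg meets your collaborator's input requirement.

Thaw once on ice and check integrity on a TapeStation or Bioanalyzer. To each shipping aliquot, add 0.1 volume of 3 M sodium acetate, pH 5.2, about 10 µg of RNase-free glycogen and 2.5 to 3 volumes of ethanol. Leave them unspun in low-binding screw-cap tubes. On arrival, your collaborator should spin at top speed for 30 minutes at 4°C, wash twice with 75% ethanol, dry briefly, dissolve in water and recheck integrity.

Pack with 10 to 15 kg of dry ice and a temperature logger, and use a courier that replenishes ice during customs holds, such as World Courier. Both ethanol and dry ice need declaring. Ship on a Monday, with the recipient's broker approving permits and paperwork beforehand, describing it as purified, noninfectious zebrafish RNA for research.

If the courier won't accept ethanol, dry the RNA in stabilization tubes such as GenTegra-RNA and ship at ambient temperature with desiccant.

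Either way, first leave a spare sample prepared the same way on the bench for ten days, then compare its trace with a frozen aliquot.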